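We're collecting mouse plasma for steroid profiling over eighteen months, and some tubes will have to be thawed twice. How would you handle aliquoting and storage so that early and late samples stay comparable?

I would split each sample into single-use aliquots at collection and store them at -80 °C, which avoids most second thaws. Size them to one extraction plus a little excess, often 50 to 100 µL, in small screw-cap polypropylene tubes with O-rings. Keep backups in another freezer.

Use the same anticoagulant throughout, usually EDTA, and avoid separator gels, which can absorb steroids. Keep blood on ice, spin within 30 minutes at about 2,000 g for 10 minutes at 4 °C, and freeze promptly. Standardize time of day, anesthesia and bleeding route too. Corticosterone rises within a few minutes of handling, which can outweigh any storage effect.

Most unconjugated steroids tolerate eighteen months at -80 °C and two thaws well. Where a second thaw is unavoidable, thaw on ice, mix, refreeze promptly and log it. Confirm this for your panel by comparing pooled plasma after one, two and three thaws, aiming for agreement within 15%.

Make enough low and high pooled QC aliquots now for the whole study, and store them with the samples. Ideally, analyze everything at the end, with groups and collection dates randomized across batches. If you need interim results, run balanced batches with those same QCs and overlap any new calibrator lot with the old one.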